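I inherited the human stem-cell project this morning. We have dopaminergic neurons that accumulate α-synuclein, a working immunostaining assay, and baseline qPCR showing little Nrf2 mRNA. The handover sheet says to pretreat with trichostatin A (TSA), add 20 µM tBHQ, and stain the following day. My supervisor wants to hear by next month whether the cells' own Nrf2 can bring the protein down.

That 20 µM tBHQ worries me, because mouse cortical neurons start showing stress and dying at half that concentration. In those cells, tBHQ after TSA can induce Nrf2 targets yet leave α-synuclein untouched, possibly because its oxidative stress promotes aggregation. If I follow the sheet, I may blame Nrf2 for the reagent's failure.

So my first plates go to choosing an activator. I'll set 5, 50 and 250 nM CDDO-TFEA against 1, 10 and 50 µM tBHQ for 8 hours. I need separate human astrocytes for Srxn1 qPCR, since my neurons have little Nrf2 to activate. Wherever the compounds give equal Srxn1, I'll compare Jun in astrocyte-free neurons, plus survival at 24–48 hours. I want good activation with neither a Jun increase nor deaths.

CDDO-TFEA is my likely choice, as it does lower α-synuclein in de-repressed mouse cortical neurons. I can't assume that carries over to human dopaminergic cells.

Only then will I run 8 hours of 1 µM TSA and 24 hours of activator, checking Nrf2, Hmox1 and Nqo1 transcripts. I also need single-drug wells and an Nrf2-knockout line.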